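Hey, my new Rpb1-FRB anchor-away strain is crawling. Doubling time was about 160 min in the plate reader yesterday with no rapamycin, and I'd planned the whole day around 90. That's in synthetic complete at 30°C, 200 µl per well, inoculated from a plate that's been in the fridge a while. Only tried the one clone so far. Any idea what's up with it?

My best bet is the old inoculum combined with plate reader conditions. Cells taken straight from the fridge recover slowly and unevenly, and 200 µl wells tend to settle and aerate poorly. Also, 90 minutes is really a YPD figure. Healthy strains often take 110 to 140 in synthetic complete, so you may be less far off than you think.

To find out, restreak the strain, its untagged anchor-away parent and two or three sibling clones if you have them. Grow overnight cultures, dilute to an OD600 of 0.1 and allow two doublings before loading the reader at about 0.05. Use 150 µl with vigorous shaking, avoid the edge wells, and subtract the blank before fitting the early exponential phase, because leaving it in inflates the doubling time. Run a flask of the parent and your clone alongside.

If everything speeds up, it was the inoculum, and if only the flasks do, it's the reader. If the parent is slow even in a flask, look at the medium. The usual anchor-away background is W303 with ade2-1, so try raising adenine to 40 to 100 mg/l.

If all the tagged clones trail the parent, the tag is probably impairing Rpb1, which is plausible with FRB sitting just after the CTD. Try a longer flexible linker, use plain FRB if yours is FRB-GFP, or request a published Rpb1-FRB strain. If only this clone is slow, switch to a sibling. It's worth amplifying across the CTD and sequencing the junction in whichever you keep, as the repeats can recombine during tagging.

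I'd happily use a clone within about 10 to 20% of the parent, provided it fails to grow on 1 µg/ml rapamycin while the parent survives. If you have cultures going today, plan around 160 minutes, which means about five and a half hours for two doublings, and add rapamycin when they reach your target OD.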